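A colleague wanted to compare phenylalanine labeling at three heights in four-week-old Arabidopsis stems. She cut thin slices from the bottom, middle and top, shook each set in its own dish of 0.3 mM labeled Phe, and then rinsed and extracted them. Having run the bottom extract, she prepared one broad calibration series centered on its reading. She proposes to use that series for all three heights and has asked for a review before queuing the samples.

Her plan is sound. Upper tissue needs much lower standards when Phe enters through the cut end of a whole stem, because the lignifying base apparently consumes it in passing and leaves 20–30 times less free label higher up. Here the tissue was sliced before feeding, and every set touched the same fresh solution. No basal tissue stood between the top slices and their supply.

She should run the shared calibration, measure labeled and unlabeled Phe, and calculate enrichment as labeled/(labeled + unlabeled). As usual, she should confirm that each reading falls within the standards.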